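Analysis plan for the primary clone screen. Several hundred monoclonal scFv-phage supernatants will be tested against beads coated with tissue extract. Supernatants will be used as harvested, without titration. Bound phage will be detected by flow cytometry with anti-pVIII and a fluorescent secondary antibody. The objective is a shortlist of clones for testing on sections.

Anti-pVIII (1 µg/mL) will be added while beads are still in supernatant, with the first wash following one hour of staining. Washing beforehand can let high-yield clones pass through nonspecific sticking alone. Retained free phage are thought to absorb surplus antibody, lowering and levelling background while leaving binders detectable. Because support comes from one system, both orders will first be checked using phage lacking scFv across the expected titres, alongside a known binder if available. The workflow with steadier background will be adopted, and clones reaching twice its control average will be provisional hits.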